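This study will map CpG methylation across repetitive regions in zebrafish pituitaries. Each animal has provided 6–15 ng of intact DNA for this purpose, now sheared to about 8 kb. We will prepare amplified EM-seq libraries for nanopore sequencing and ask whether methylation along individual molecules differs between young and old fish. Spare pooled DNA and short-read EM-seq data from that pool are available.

The analysis depends on how many distinct long molecules reach PCR. We will therefore denature in about 67% formamide at 80 °C. The standard 20% at 85 °C gives less long library and apparently more duplicates, probably because heat breaks strands between their adapters. Additional cycles cannot restore those strands. Formamide lowers the melting temperature by roughly 0.6 °C per percentage point, so the increase amply covers the cooler incubation.

Each library will be prepared as follows.

1. After TET2/BGT protection and bead cleanup, we will elute the adapter-ligated DNA in 6.6 µL. Any larger eluate will be concentrated in full.
2. We will add 13.4 µL formamide, incubate at 80 °C for 10 minutes and chill immediately.
3. We will add deamination reagents directly, to 100 µL. APOBEC tolerates the resulting 13.4% formamide, so no cleanup will intervene.
4. After deamination, we will purify the DNA and amplify it with KOD One, a uracil-tolerant, long-range polymerase.
5. We will remove short products with 0.82–0.9 volumes of ProNex beads and sequence, expecting a read N50 near 5 kb.

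These settings rest on limited evidence from human DNA and are not a proven optimum. Before committing individual samples, we will split the spare pool between both denaturation conditions and use equal PCR cycles. We will record yield, then compare duplicate rates and CpG coverage at matched depth, since raw sequencing output can dip even when complexity improves.

Incomplete deamination would inflate methylation estimates, so every library will include an unmethylated spike-in, and calls from the pool will be checked against its short-read data. We will then compare age groups using deduplicated reads, treating each fish as one replicate.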